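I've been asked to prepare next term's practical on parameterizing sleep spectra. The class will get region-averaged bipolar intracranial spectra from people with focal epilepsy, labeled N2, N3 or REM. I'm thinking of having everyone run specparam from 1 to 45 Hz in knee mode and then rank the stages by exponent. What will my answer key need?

These three stages have almost identical exponents once a knee is fitted, so my students would be ranking near ties. I'll have them calculate knee frequency, k^(1/χ), from the knee parameter k and exponent χ, and compare that. My key will put N3 lowest and require no order for N2 and REM.

They'll then rerun in fixed mode, where the exponent separates all three and does about as well for simple classification. For full marks, I'll require a table of knee frequencies with both exponents beside them.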